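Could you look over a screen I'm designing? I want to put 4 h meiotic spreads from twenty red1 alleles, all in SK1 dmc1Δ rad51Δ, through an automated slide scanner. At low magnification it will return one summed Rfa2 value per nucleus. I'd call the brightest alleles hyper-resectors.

Your scanner will add large, DAPI-poor Rfa2 clumps into that sum. They can form without resection and become more frequent in this background when Red1 is reduced, so bright alleles could be false hits.

Reimage at higher magnification with a Zip1 co-stain and a matched rad50S control. Count clump-bearing nuclei among at least 100 Zip1-positive nuclei per allele, scoring foci and tracks separately.

Call hyper-resectors by CCT6 Southern instead. Divide the bands above the parental band by total lane signal, subtract the 0 h ratio, and compare alleles alongside independently measured break levels.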